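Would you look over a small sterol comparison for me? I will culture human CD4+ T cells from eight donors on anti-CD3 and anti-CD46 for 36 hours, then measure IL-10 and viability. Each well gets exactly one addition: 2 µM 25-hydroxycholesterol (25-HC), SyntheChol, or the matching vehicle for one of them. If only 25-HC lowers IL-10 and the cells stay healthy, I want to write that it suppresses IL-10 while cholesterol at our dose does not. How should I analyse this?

Rejecting that conclusion just because these two sterols appear on the same plate would be a mistake. The difficulty with them arises when they share a well. In activated human CD4+ T cells, soluble cholesterol added with 25-HC restores SREBP-2 target transcripts along with IL-10, so the rescue cannot by itself show that cholesterol was limiting.

Your wells each receive one addition. The supplement has no opportunity to interfere with the action of 25-HC, and neither it nor its carrier can keep 25-HC out of cells in another well. You are measuring each treatment's own effect, and suppression of IL-10 by 25-HC is a valid finding in this system.

Run the plate as designed. Average the technical replicates, express each sterol's IL-10 relative to its matching vehicle within each donor, and make paired comparisons across the eight donors, including a direct comparison of the two sterols' effects. Plot the ratios with confidence intervals beside the viability data. With the pattern you describe, write that 25-HC suppresses IL-10 and that cholesterol has no detectable effect at the dose used.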